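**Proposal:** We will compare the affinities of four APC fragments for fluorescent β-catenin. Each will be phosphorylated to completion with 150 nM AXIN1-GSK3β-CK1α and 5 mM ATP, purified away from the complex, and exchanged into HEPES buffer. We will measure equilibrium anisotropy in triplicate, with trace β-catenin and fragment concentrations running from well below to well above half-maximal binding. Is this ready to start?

**Review:** Comparing APC variants after so vigorous an enzyme treatment gave me pause, since overdriven assays flatten differences. Strong interferon induction, for instance, can conceal a kinase's ability to keep proteins off parasite vacuoles, possibly through an excess of target. In ubiquitylation assays, AXIN1's kinases similarly obscure differences between APC variants unless GSK3 is restrained with about 5 µM CHIR-99021.

That problem requires an APC-independent reaction that carries the signal towards its maximum. Your measurement contains none, because the kinase complex has been removed and the signal comes from binding itself. Weaker affinity will simply shift the curve to higher concentrations.

Go ahead with fully active kinases for the preparation, fit each complete binding curve, and compare the apparent dissociation constants.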